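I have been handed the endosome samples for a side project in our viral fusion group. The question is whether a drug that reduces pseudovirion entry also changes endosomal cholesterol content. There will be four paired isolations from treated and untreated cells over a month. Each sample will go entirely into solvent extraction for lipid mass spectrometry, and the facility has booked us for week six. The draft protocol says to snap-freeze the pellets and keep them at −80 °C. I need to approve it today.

The freezer step makes me pause, because endosomes stored that way can later form malformed supported membranes that bind virus without letting it fuse. If I needed membranes for fusion imaging, I would keep the stock at 4 °C and use it within two weeks.

But all of this material is going into solvent. None of it has to spread into a bilayer or fuse with anything. I only need the lipids preserved, and −80 °C is ordinary storage for that purpose. Weeks in the refrigerator would just give them more opportunity to hydrolyze and oxidize.

So I will approve the protocol as written. I will snap-freeze each pellet promptly, handle both members of a pair identically, and thaw them only once, for extraction. I will add internal standards, extract everything together, and randomize the run order. Then I will express cholesterol relative to total phospholipid and compare treated with untreated samples within each of the four pairs.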